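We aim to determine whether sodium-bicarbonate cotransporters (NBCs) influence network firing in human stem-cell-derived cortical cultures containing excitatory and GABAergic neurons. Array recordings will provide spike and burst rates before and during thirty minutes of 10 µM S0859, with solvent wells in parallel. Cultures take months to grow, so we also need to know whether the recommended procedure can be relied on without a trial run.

Rationale. Firing in these networks depends on GABA-A signalling. At 50 µM, S0859 blocks postsynaptic GABA-A responses within minutes in mature cultured hippocampal neurons. Whether it does so at 10 µM in human cortical cells is not established. Solvent wells, washout and pH measurements cannot exclude that explanation for a change in firing.

Qualifying test. Before the array experiment, we will patch sister cultures of the same age in 1 µM tetrodotoxin to stop spiking. We will apply the GABA-A agonist isoguvacine focally at 30 µM, establish baseline responses, and repeat the applications during 10 µM S0859 for the full thirty minutes.

If responses fall, the drug will not be used to establish NBC involvement. If they hold, we will consider this confound unlikely and compare firing changes between drug and solvent wells.

Independent evidence. We will also compare cultures lacking the NBCe1 isoform with their parental line. A negative result will not exclude NBCs, since other isoforms remain.

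What can be relied on. The reasoning about controls and the rule for attribution need no trial. The block at 50 µM in mature hippocampal cultures is established, and the isoguvacine and tetrodotoxin concentrations work in that preparation. Mouse hippocampal neurons lacking NBCe1 are also known to respond to isoguvacine.

What needs checking. We cannot assume that our lower dose spares GABA-A responses, so the qualifying test cannot be skipped. Its baseline will show whether the agonist application works in our cells. Deletion in this human line is worth trying, but we must confirm that it yields usable neurons with agonist responses.

Decision. We will reserve cultures for these checks and attribute a firing change to NBCs only if responses hold and the independent manipulation agrees. Any change obtained without excluding the block will be reported as an S0859 effect, with loss of GABA-A signalling not ruled out.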